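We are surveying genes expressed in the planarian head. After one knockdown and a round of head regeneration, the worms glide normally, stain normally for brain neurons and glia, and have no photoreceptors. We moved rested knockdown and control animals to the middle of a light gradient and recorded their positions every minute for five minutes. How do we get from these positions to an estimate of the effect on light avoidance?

Start with what produces a position. A worm detects light, turns away and glides. Without a directional signal, it is equally likely to go either way, so its expected position is the midpoint, M. With darker positions scored higher, a group's mean at any minute is M + b, where b is the displacement due to light avoidance.

Next, ask whether b depends on recent activity. It can when glia are depleted and the eyes and neurons remain. Such worms may do well at rest but falter after about 20 minutes of shaking under light, so they need testing before and after that challenge. Your worms have their glia and lack photoreceptors. Their defect lies in detection and is present at rest, so the usual assay is appropriate.

Subtracting the group means gives (M + b for knockdowns) − (M + b for controls). The midpoint cancels, leaving the effect you want. Estimate that difference with repeated measurements and batches accounted for, keeping worms that never reach the dark. Also test each group against M with Bonferroni-corrected one-sample t-tests, omitting time zero.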